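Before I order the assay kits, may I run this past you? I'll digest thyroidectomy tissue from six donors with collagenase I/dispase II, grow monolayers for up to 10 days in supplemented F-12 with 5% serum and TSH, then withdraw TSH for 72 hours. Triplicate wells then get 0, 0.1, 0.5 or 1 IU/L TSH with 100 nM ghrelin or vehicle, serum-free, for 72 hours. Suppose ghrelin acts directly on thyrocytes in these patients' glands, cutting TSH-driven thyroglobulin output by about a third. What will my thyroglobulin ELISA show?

The main question is whether your cultures will keep the behaviour you are supposing in the gland. Thyrocytes in monolayer lose their follicular architecture and much of their ability to make hormone, but thyroglobulin secretion is considerably more robust. Short primary culture with TSH generally preserves it, and the 72-hour withdrawal should lower the baseline while leaving the cells responsive. Your doses are in a reasonable stimulatory range, and without closed follicles the thyroglobulin reaches the medium you sample. Ghrelin responsiveness would have to be largely and selectively lost to erase the effect. That is possible, but nothing in this short, unpassaged culture makes it the likely outcome.

Ghrelin's stability also deserves thought, because esterases remove the octanoyl group needed at its classical receptor. However, your treatment is serum-free, which removes the main source of those enzymes, and 100 nM is roughly a hundred times the concentration needed for substantial receptor activation. Its half-life would have to be under about ten hours for it to fall below that level before the end, and even then it would act for part of the incubation. Some weakening is plausible, but complete loss of the effect is unlikely.

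Finally, the ELISA measures everything accumulated, including basal secretion, so the percentage fall in the raw reading will be somewhat smaller than the fall in the TSH-driven part. For example, if basal output is 100 units and TSH raises it to 400, ghrelin should give about 300, a quarter less overall.

I would expect thyroglobulin to rise with TSH, possibly levelling off at the upper doses, with the increment above the zero-TSH wells roughly a third smaller under ghrelin and little change without TSH. Absolute levels will vary widely, so compare within each donor. Go ahead and order the kits, allowing a few wells to find the right sample dilution.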